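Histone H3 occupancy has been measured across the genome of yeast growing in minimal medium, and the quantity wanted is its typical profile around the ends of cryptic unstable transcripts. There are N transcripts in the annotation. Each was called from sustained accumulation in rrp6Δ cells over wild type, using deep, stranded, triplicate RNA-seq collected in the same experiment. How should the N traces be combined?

Each trace comes from either a true member or a mistaken entry. If a fraction f is mistaken, the expected mean at position x is (1 − f)C(x) + fU(x), where C and U are the two groups' profiles. The bias is therefore f[U(x) − C(x)], which can matter for lists inherited from insensitive or mismatched experiments.

Here every entry demonstrated the defining response in sensitive, matched data, so f should be small and retesting adds nothing. Align all N traces at each end, orient them by strand, and take the ordinary mean across unscaled 500 bp windows.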